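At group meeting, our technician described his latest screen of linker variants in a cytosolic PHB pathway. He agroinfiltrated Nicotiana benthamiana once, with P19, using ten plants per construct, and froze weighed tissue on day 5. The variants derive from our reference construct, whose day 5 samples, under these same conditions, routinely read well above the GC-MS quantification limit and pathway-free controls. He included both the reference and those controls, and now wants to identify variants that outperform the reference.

The natural first move is to run the frozen samples and compare each variant with the reference. He should do exactly that.

A reviewer might hesitate because transient cytosolic PHB production is often too slow to register at days 3–5, even with reporters at their brightest. Where that happens, or where earlier accumulation is untested, the sensible default is a repeat infiltration on day 5 and a day 13 harvest. Here, though, the reference is already comfortably quantifiable on day 5 under his own conditions. That is the evidence needed to use a shorter schedule, and any variant that beats the reference will be measurable too.

To finish the screen, he should grind roughly 100 mg from each plant. Three washes follow, one in methanol and two in ethanol, each lasting an hour at 55°C. The washed material then goes into a sealed reaction tube with 0.5 mL chloroform, 1.7 mL ethanol and 0.2 mL hydrochloric acid, plus a fixed amount of methyl 3-hydroxyvalerate as internal standard. Four hours at 100°C converts the polymer into monomer esters. Known amounts of pure PHB should undergo this reaction alongside the samples.

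Once the tubes are cool, he separates the phases with 4 mL of 0.9 M sodium chloride and silylates an aliquot of the bottom layer. On the GC-MS, he divides the PHB derivative's signal at m/z 189 by the internal standard's signal at m/z 203, reads the amount from his calibration curve and normalizes to leaf weight.

As in any run, he confirms that this batch's reference clears the controls and the quantification limit. He can then rank the variants by mean yield, showing the variation among plants and reporting any unquantifiable samples as below the limit. A better yield could come from greater enzyme stability or better catalysis. Either way, this harvest can answer his question.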